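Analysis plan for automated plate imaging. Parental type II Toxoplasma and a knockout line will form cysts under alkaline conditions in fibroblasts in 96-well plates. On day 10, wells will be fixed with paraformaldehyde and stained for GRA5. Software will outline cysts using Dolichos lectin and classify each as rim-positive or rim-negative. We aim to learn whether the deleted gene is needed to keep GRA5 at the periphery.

Primary wells will receive 0.01% saponin for 10 minutes, followed by detergent-free reagents, including in the plate washer. Constant saponin would erase most parental rims at this age, probably by removing GRA5, and confound the comparison. Duplicate wells will receive constant saponin to display matrix signal that pulsing may miss. Serum and exposure settings will match, and scoring will be blind. If knockout rims are deficient after pulsing, we will pursue a localization defect using a fluorescent tag without detergent. If the deficit appears only with constant saponin, we will attribute it to processing.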